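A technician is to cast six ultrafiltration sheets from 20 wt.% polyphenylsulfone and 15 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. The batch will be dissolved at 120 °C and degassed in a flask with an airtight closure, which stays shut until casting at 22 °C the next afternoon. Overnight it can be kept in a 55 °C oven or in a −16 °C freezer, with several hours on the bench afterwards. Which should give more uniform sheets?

The freezer raises fears of condensation, but water cannot enter a flask that stays closed until it has reached room temperature.

The real choice concerns which temperature favours mixing. Because heat speeds dissolution, it is easy to assume that it also keeps things dissolved. Rate and equilibrium are separate matters, however, and some polymer blends are more miscible cold than hot. When such a blend is also slow to separate, a state reached in the cold can survive for a time under conditions where it is no longer stable.

Both properties are known for this formulation. A night in the oven would leave it cloudy, possibly layered, and the bench would not repair it. The six sheets could then differ in composition despite coming from one flask.

The freezer is the right choice. The mixture is two-phase from 20 °C to roughly the solvent's boiling point, near 200 °C, whereas chilling followed by a return to room temperature gives a clear, metastable solution. The technician should cool the degassed batch, swirl any layers together, and chill it, ignoring any gelation. It should then reach 22 °C with no applied heat. The necessary cold hold has not been established, so remaining haze calls for a longer one. Once the liquid is transparent and flows without lumps, all six sheets should be cast promptly, using an unheated plate and blade.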